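Can a repeatable result still point to the wrong cause? Mouse pups separated from their mothers and weaned early onto recovery gel are light and have raised stress hormone. Given moistened chow, similarly treated pups are close to normal, so poor nutrition possibly explains the apparent harm of separation.

Fly larvae reliably remain on yeast containing Erwinia bacteria if the plate is plain agar. On nutrient agar they leave, probably because nourished bacteria make repellent cues. In both examples, food is visibly present, but the verdict changes when the provision improves.

Exercise

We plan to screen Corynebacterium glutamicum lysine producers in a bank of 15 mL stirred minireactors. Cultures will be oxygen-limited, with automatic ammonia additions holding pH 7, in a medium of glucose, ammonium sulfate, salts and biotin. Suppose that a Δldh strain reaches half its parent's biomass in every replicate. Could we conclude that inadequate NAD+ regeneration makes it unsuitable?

Solution

Only one basic diet has been offered, and under those circumstances an unmet need is indistinguishable from an inherent weakness. The medium stands where the gel and plain agar stood, and the mutant resembles the stunted pups or the seemingly inactive bacteria. Making less acid, it also receives less ammonia. Its growth potential may be underestimated and a useful strain abandoned, so the conclusion does not follow.

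In oxygen-limited fermentors, the halved growth of Δldh in urea-free CGXII returns to about the parent's level with urea. Nitrogen or CO2 may explain this. The evidence is narrow, so a different vessel and product need their own test. Run both strains with and without 5 g/L filter-sterilised urea at identical stirring, aeration and volume. If the medium is responsible, the gap should narrow. Shortlist by lysine per dry biomass, checking titre too, and let fed-batch in a shared medium decide.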